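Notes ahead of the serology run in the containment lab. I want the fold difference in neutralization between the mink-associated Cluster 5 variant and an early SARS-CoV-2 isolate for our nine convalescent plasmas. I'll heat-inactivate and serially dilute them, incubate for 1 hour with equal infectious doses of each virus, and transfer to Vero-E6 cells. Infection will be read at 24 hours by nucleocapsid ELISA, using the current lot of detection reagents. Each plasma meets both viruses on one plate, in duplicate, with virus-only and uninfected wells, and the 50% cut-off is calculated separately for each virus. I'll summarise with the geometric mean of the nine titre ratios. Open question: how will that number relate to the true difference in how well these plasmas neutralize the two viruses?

If I imagine getting the wrong ratio from plates with clean blanks and good virus-only signals, my first suspect is the step from infection to absorbance. The detection antibody might bind one virus's nucleocapsid less well, or Cluster 5 might have made less antigen by 24 hours. But if either effect halves the signal, it halves it in both the plasma wells and that virus's reference wells, so my separate cut-offs cancel it. A severe loss would show up as virus-only wells close to background. Both viruses also share the same reagent lot.

Saturation would be harder to see. If one virus pushed the ELISA onto a plateau, I might need to block 75% of its infection to halve the signal, understating its titre by roughly two- to threefold. That requires substantial saturation for one virus and little for the other. With matched doses and an early readout, I think a smaller, mostly shared distortion is more likely. A short dilution series of each virus would confirm that signal follows input.

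Equal infectious doses could also conceal different numbers of non-infectious particles, which might soak up antibody. At ordinary assay inputs, however, antibody is generally in large excess over spike, so the fraction neutralized depends on antibody concentration and only weakly on particle number. The stock would need an unusually heavy antigen load to change that. Heat inactivation, plasma dilution and cell condition are shared within each pair.

I therefore expect the geometric mean to be a fair estimate of the true fold difference for these nine plasmas in this cell system, with no substantial bias in either direction. Provided the titres fall within my dilution range, a twofold or larger shift that is consistent across plasmas should be real, whereas something like 1.2-fold would be hard to distinguish from assay variation. I can run it as planned.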